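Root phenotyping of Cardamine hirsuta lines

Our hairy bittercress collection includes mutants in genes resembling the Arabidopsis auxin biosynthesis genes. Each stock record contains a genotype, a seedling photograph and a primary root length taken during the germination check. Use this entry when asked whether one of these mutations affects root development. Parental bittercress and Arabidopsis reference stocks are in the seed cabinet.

Most people would first lay dishes under the lights and compare root lengths after a week. That can miss a real deficiency. The mild Arabidopsis mutant wei8 (taa1) looks nearly normal that way, yet on vertical plates moved from darkness to light it shows severe directional defects and meristem degeneration. This rests mainly on one laboratory's images of one mutant, so treat its use in bittercress as exploratory.

1. Sow mutant and parental bittercress in a row with Arabidopsis wild type and wei8, on replicate MS plates containing 1% sucrose and about 1% agar. The Arabidopsis pair tests whether the conditions work.
2. Stratify at 4°C for three days and give two hours of light. Check germination on a spare plate, because bittercress may need longer treatment.
3. Rack the plates vertically in darkness for three days at about 22°C, then vertically in continuous light for four. Take most care here, because flat plates expose far less even with the right lighting.
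4. Photograph before touching the roots, since handling changes their direction. Measure length, and divide the tip's depth below the root base by that length. Values near one indicate straight downward growth.
5. Stain tips with propidium iodide and record meristem size and the fraction degenerated by confocal microscopy. Plate photographs cannot resolve cell organization.
6. Read the controls first. Unless wei8 is clearly abnormal and wild type healthy, negatives tell you nothing. If necessary, compare orientations and schedules and keep the best combination.
7. Compare each mutant with its own parent, since the species grow differently. Confirm defects by rescue or auxin measurement under the same conditions, because faulty transport or signaling can look alike.
8. Enter orientation and light history in the stock record, since severity depends on both. Normal roots do not rule out defects in other tissues or stages.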